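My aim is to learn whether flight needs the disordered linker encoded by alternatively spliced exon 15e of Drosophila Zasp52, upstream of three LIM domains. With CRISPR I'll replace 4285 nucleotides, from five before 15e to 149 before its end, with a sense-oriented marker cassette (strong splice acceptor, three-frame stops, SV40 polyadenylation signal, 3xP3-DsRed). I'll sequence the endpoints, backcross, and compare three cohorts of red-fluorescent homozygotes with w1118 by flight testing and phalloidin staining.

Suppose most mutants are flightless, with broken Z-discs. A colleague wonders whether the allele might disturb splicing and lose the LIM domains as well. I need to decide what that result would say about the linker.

Your colleague's concern turns on which splice acceptor wins. The deletion removes the native 15e acceptor but supplies a strong one followed by stops and a polyadenylation signal, which makes a gene trap. Transcripts that would have included 15e lose roughly 1,400 codons and also end before the three downstream LIM domains.

Could enough transcripts skip the cassette to preserve function? At roughly 1 to 3 kb per minute, polymerase needs around a minute or more to reach a downstream acceptor, while the trap is already available and cleavage can occur within tens of seconds to a minute. Some skipping is possible, but you would need nearly complete bypass, and substantial capture is much likelier. Even isoforms that normally omit 15e may be trapped. Endpoint sequencing and backcrossing would reveal none of this.

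Flightlessness with broken Z-discs would therefore show that disrupting Zasp52 here damages flight muscle, but would not establish that the linker is needed. Loss of the LIM domains could explain it all. Make a scarless, in-frame linker deletion that retains the splice sites, or use a removable cassette that leaves that product. Confirm by RT-PCR and western blot that LIM-containing isoforms remain at normal levels in flight muscle, then test flight.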